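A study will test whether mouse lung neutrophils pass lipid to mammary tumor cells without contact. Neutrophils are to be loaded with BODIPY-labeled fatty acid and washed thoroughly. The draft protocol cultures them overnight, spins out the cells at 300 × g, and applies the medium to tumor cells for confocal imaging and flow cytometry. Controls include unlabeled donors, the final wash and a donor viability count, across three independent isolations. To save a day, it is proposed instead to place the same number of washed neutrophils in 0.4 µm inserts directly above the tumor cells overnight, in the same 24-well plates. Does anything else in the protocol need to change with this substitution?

Neutrophils are several micrometres across and should stay above a 0.4 µm membrane, so the insert would keep the two cell types apart. Cell number and plates are unchanged, and unlabeled donors still cover autofluorescence. Dye left over from loading is addressed by the final wash. Overnight neutrophil death and gradual leakage of label could contribute to uptake, but both can happen in either format, so neither decides between them.

What does change is the material that can reach the tumor cells. A 300 × g spin removes cells while leaving most of what they release in suspension, including free fatty acid, small vesicles, larger microvesicles and any expelled lipid droplets. The insert lets the soluble material and some small vesicles through, but should largely hold back particles bigger than its pores. Hydrophobic label may also stick to the membrane. You would therefore be adding a size filter to an experiment in which the carrier is still unknown.

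That matters with these donors, because loaded neutrophils can store fatty acid in droplets and can shed vesicles approaching a micrometre across. If much of the lipid travels that way, you could have a clean wash, acceptable viability and dim tumor cells in all three isolations. You would conclude that there is little transfer without contact, when the lipid was simply sitting above the membrane. None of your controls tests whether released material can cross it. I can't say that large carriers dominate, but nothing here excludes them.

Larger pores are an awkward remedy, since neutrophils can squeeze through 3 µm openings, and even 1 µm pores would exclude some particles. A clear positive with the insert would be useful, but a weak or negative result would send you back to conditioned medium with fresh mice. Validating the insert against that medium first would cost more than the day you hope to save.

I would drop the substitution and run the draft as written, applying the unfiltered 300 × g supernatant with the controls you already have.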